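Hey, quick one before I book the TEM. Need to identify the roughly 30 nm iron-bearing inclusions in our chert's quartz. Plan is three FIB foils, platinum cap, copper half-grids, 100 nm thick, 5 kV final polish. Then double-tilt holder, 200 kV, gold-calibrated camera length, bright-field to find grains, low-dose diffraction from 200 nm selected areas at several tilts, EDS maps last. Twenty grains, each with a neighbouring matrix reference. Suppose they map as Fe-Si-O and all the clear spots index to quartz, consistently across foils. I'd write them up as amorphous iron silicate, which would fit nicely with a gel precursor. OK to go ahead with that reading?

I'm asking myself whether a crystalline iron oxide could give exactly these results. Preparation damage is one route, but a 5 kV polish should leave only a few nanometres of amorphous skin, sparing buried grains. Low-dose diffraction before EDS limits beam damage, and neither platinum nor copper should be mistaken for iron.

The geometry worries me more. A 30 nm sphere occupies roughly half a percent of a selected volume 200 nm across and 100 nm thick. Its reflections could be faint beside quartz, or absent if it is off a diffracting orientation. Several tilts improve the odds for well-crystallised hematite or magnetite, but ferrihydrite or a disordered layer silicate could easily go unnoticed. An amorphous halo would probably be invisible too, so quartz-only spots say little about the inclusion. Gold calibration verifies spacings without showing that such a weak signal is detectable.

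The chemistry has the same weakness. Even through the centre of a buried grain, the beam crosses roughly 70 nm of quartz, so a silicon-free oxide would also map as Fe-Si-O. The neighbouring reference helps, but subtracting such a large contribution is sensitive to small differences in thickness and channelling. All twenty grains share this geometry, so they could agree and still mislead.

I'd book the TEM, but I'm quite sure these observations alone would risk a misidentification, and I'd make two changes. First, thin some areas until inclusions span the foil or sit at its edge, and measure Fe:Si there without quartz overlap. Second, before EDS, examine those grains by low-dose nanobeam diffraction at several tilts, looking for reflections or a diffuse halo beyond that of equally thin neighbouring quartz. Silicon within the grain plus its own halo would support amorphous iron silicate, though not prove a gel precursor. Until then, I'd call them iron-bearing inclusions of undetermined structure.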